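When several things contribute to one measurement, assigning it all to one inflates that one. Nitrite is used to track microbial benzene breakdown, yet dilute cultures can make it before touching benzene, probably by feeding on vitamins. Early breakdown is overestimated unless benzene itself is measured.

Likewise, a commercial calf histone preparation is customarily weighed out as histone H3, although other histones can make up most of it. Its weight exaggerates the H3 present, and their effects get credited to H3.

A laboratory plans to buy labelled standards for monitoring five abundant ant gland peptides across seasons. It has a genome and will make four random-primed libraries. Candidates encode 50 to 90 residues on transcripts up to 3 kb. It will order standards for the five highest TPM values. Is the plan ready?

TPM, like nitrite or powder weight, has more than one source: coding reads are the wanted share, and untranslated reads the remainder. Money could go on standards for peptides too scarce to monitor. Unlike the histones, though, these contributions can be separated in data already collected.

One change is needed. Short-peptide genes sometimes have heavy 3′ UTR coverage and little coding coverage, for no known reason. Rank instead on bases aligned between start and stop codons, divided by that interval's length, and inspect each leader for reads across the mature peptide. This correction is reasoned but unbenchmarked, so check the secretion by mass spectrometry before ordering, if possible.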